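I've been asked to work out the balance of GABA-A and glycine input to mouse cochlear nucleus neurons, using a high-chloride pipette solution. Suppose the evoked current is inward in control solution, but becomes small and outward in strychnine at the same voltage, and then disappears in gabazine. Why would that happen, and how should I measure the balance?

That pattern is what I'd expect from holding between two reversal potentials. In these neurons, GABA-A current can reverse 10–15 mV lower than glycine current, and up to some 30 mV lower than calculated ECl. In between, a large inward glycine current covers an outward GABA-A current until strychnine exposes it.

Why the reversals differ is unsettled. GABA synapses might sit on distant, poorly clamped dendrites, an idea that hasn't been tested, or local chloride might really differ. Measuring a gap won't distinguish these.

The gap also isn't consistent across labs, so I'll look for it in about five cells per type. I'll collect current-voltage curves before and after 2 µM strychnine, subtract to estimate glycine, and correct for junction potential and series resistance. Untreated recordings of the same length will show how much the zero crossings drift.

Slopes can't fix bad clamp, and whether they beat single-voltage ratios here awaits testing. Still, they need no assumed reversal. Unless the crossings clearly agree, I'll express the balance using slopes at −60 mV.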